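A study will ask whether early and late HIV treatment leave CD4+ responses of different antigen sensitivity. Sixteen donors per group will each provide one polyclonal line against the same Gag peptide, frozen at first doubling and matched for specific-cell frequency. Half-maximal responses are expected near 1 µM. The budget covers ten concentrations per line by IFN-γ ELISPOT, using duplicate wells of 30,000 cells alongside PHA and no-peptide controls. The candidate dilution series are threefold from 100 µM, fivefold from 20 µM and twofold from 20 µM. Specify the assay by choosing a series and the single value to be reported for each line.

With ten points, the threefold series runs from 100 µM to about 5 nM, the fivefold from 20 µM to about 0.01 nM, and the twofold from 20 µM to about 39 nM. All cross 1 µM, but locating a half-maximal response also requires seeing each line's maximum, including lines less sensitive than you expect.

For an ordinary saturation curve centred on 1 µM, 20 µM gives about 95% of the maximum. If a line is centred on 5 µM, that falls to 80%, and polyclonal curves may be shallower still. Before spending wells on the plateau, though, is the midpoint the right value for a mixture? Imagine a line in which 90% of responding cells are centred on 1 µM and 10% on 1 nM. Its EC50 is about 0.8 µM, hardly distinguishable from 1 µM in duplicate wells, yet at 1 nM it gives 5% of its maximum instead of 0.1%. A comparison of midpoints would overlook its most sensitive cells.

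No calculation can say whether treatment timing affects such a subset. Limited experimental evidence suggests that polyclonal lines with similar EC50s can differ clearly at low doses, though some antigens show no such difference. The check is to look for spots above background at nanomolar doses and below, and only the fivefold series goes far enough to find where they stop.

Use the fivefold series from 20 µM, and report the lowest concentration at which each line remains positive. The working cutoff, which is empirical, is twice background before subtraction. Confirm that backgrounds and top responses are comparable between groups, because either can shift this endpoint without any change in sensitivity.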